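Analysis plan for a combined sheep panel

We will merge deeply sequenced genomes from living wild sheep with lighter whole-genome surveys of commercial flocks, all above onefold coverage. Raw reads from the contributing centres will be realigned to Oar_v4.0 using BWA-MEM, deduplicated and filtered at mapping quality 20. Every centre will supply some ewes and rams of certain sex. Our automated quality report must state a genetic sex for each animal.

Shotgun reads sample chromosomes roughly in proportion to copy number, so ewes yield about twice the relative X coverage of rams. After this alignment and filtering, the values lie near 0.75 and a little over 0.4 across varied lineages and depths. Even a deeply sequenced ewe can therefore miss the human XX threshold of 0.80.

We will calculate Rx as length-normalised X reads divided by the average for the 26 autosomes. Its 95% interval will extend 1.96 standard errors either way, taking the standard error as the standard deviation of the 26 separate X-to-autosome ratios over √26.

Before automating calls, we will plot the panel with every centre's known animals marked. If they occupy the two lowered clusters, we will try XX for intervals entirely above 0.65 and XY for intervals entirely below 0.50, reporting others as undetermined. If they instead lie near 1.0 and 0.5, we will use 0.80 and 0.60. If the groups overlap or a control is misplaced, we will pause to review records and processing. We will lock in the cutoffs only when they classify the known animals correctly.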